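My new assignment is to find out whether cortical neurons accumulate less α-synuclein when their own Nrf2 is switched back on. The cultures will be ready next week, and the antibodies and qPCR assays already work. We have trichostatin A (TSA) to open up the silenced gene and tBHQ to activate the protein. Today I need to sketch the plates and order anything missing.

Neurons cope poorly with oxidants, and tBHQ becomes a stressor for them from roughly 10 µM. With what is on our shelf, I could get convincing target induction and no change in α-synuclein, even though Nrf2 can lower it. The stress may offset the benefit, although I shouldn't treat that explanation as settled.

I'll order CDDO-TFEA and ask which compound buys the same activation with less harm. That takes an astrocyte plate, where Srxn1 reports Nrf2 activity without de-repression, and a pure neuronal plate, where Jun reports stress. Both get 8 hours of tBHQ (1, 10, 50 µM) or CDDO-TFEA (5, 50, 250 nM). Spare neuronal wells will give me survival one to two days later.

After lining up doses by Srxn1, I'll reject any that raise Jun or kill cells. I expect 250 nM CDDO-TFEA to remain, but it is an electrophile too, so I have to check.

The winner goes on for 24 hours after 8 hours of 1 µM TSA. I'll credit Nrf2 with a decrease only if it requires both drugs and disappears in knockout neurons.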